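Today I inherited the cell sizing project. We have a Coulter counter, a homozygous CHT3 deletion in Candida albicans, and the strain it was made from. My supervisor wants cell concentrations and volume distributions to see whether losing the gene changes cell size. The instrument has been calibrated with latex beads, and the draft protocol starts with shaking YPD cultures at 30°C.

An impedance counter gives one pulse per particle, however many cells that particle contains. This mutant stays in chains in YPD broth. With m cells per particle, I would get a concentration about m times too low and a mean volume about m times too high, and might report giant cells. Growing to stationary phase won't help, and I can't trust sonication to break septa.

Since the defect depends on culture conditions, I'll deal with it during growth. Both strains go onto Winge agar, made with 0.3% yeast extract, 0.2% glucose and 2% agar (w/v). After 24 hours at 30°C, I'll restreak on fresh plates for 14 hours at the same temperature. Then I'll lift the cells straight into PBS, wash, and dilute for the counter, without any liquid culture.

There is only slim, descriptive evidence for normal separation on these plates. I'll therefore score a few hundred particles per strain for m, alongside broth-grown mutant. If chains remain, I'll size individual cells from micrographs. Either way, I'll label the volumes with medium and growth phase.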